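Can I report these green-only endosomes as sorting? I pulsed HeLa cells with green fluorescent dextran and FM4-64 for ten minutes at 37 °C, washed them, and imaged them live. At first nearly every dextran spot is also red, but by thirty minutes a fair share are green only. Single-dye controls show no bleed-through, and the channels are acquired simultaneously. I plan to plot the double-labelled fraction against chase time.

Yes, go ahead with that plot. Overlap that starts high and then falls is the usual sign of tracers entering together and separating afterwards.

A brief warm pulse can mislead in intact walled cells, such as algal internodes. There the wall is thought to delay one dye more than the other, so vesicles can form with just one label and look sorted. The remedy in those cells is to load both dyes together on ice for about 45 minutes before warming.

You are using HeLa cells, which have no wall. Both tracers reach the plasma membrane essentially as soon as you add them, and your first time point agrees with that. You have no need for a long cold incubation.

For each cell and time point, divide the double-labelled puncta by all dextran-positive puncta, and summarise across independent experiments. Keep any Pearson coefficient separate, since it measures how intensities vary together. Provided the routine checks show that the red signal has not simply bleached or faded below detection, describe the decline as consistent with sorting of membrane from fluid.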